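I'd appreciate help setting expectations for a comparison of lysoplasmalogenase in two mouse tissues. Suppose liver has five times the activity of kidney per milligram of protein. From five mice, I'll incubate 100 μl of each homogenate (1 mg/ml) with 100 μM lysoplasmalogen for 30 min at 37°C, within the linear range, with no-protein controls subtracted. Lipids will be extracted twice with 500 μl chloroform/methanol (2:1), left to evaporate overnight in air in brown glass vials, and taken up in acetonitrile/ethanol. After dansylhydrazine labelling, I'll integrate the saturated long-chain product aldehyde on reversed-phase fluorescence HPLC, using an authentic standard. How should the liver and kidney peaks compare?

Your tubes contain equal protein and stay in the linear range, so the incubation should produce five times as much aldehyde with liver. Each holds 10 nmol of substrate, which suggests roughly 1 nmol of product for liver and 0.2 nmol for kidney if you consume about a tenth. The question is whether the workup preserves that ratio.

Overnight drying in air could oxidise polyunsaturated lipids and create extra aldehydes that also take up the label. However, these are mainly short or unsaturated compounds, such as hexanal, malondialdehyde and 4-hydroxynonenal. Their hydrazones should elute well before that of a saturated C16 or C18 aldehyde, and the usual large excess of reagent leaves plenty for your product. Some product may itself oxidise or evaporate, but it has low volatility, and a similar fractional loss from both extracts cancels. Recovery would have to differ substantially between tissues to obscure a fivefold difference.

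The other consideration is endogenous plasmalogen, which is more abundant in kidney and absent from your no-protein controls. Kidney might contribute roughly 1 to 2 nmol per tube, so extensive cleavage of its vinyl ether bond would compress the ratio. That takes strong acid, though, which would also cleave your leftover substrate and give an unmistakably huge blank. With the mild labelling conditions used for free aldehydes, such as cold acetic acid, the bond largely survives. Even 1% cleavage would add only about 5 to 10% to the kidney signal in this example. A homogenate without substrate would measure that small contribution.

You should expect the blank-corrected liver peak to be about five times the kidney peak. Absolute amounts may run somewhat low through handling losses, and tissue background may trim the ratio slightly, but the comparison should hold.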